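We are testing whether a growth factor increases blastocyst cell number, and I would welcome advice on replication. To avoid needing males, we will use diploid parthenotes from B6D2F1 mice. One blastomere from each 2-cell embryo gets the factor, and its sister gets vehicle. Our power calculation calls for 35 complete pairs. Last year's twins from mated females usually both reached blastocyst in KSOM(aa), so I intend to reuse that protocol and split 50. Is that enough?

You cannot tell yet. Fertilized twins, like intact parthenotes, can develop in KSOM(aa) where separated parthenote blastomeres mostly fail, so you could lose even your vehicle controls. Make a commercial single-step human IVF medium, such as SAGE 1-Step, your first candidate. Run it against another medium with roughly 25 untreated split parthenotes apiece, drawn from common activations. Count pairs producing two blastocysts after 72 hours, and size the experiment from the lower confidence limit of that proportion, plus handling losses. This failure is documented only in B6C3F1, so the pilot also checks your strain.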